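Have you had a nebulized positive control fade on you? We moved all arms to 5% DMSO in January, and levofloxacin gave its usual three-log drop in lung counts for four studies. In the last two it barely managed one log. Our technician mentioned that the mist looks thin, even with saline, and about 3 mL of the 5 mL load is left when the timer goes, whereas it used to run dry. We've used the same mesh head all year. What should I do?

Your mesh head is almost certainly clogged or worn. It now emits about 40% of the load, and thin mist with saline points to the device. DMSO may have contributed to the wear, but a year's use could do it alone.

1. Time a weighed saline load through the old head and a new one on the same controller. If both are slow, check the cable, power supply and controller.
2. Fit the new head for studies. You can try the manufacturer's cleaning procedure on the old one, but don't touch the mesh or just extend the timer, since droplet size may also have changed.
3. Ask whether the head tolerates 5% DMSO. If not, change vehicle or validate a compatible jet nebulizer.
4. Confirm delivery with the real formulation by assaying a filter at an animal port, then run levofloxacin against vehicle. If delivery recovers but killing doesn't, check fresh drug, the strain's MIC and starting lung counts.
5. Rinse and nebulize distilled water after each arm, especially if test compounds can precipitate. Log run time and residual volume, investigate a 15 to 20% fall in output, and keep a spare head.

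Treat the last two studies as compromised in every nebulized arm. The test compounds were probably underdosed too, so retest any you dropped as inactive. If any are water-soluble, retest them without DMSO, since it may blunt a compound's benefit at high doses in a way that vehicle controls can't reveal. Give each vehicle its own infected control, and check their top doses in 5% DMSO too before ranking across vehicles.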